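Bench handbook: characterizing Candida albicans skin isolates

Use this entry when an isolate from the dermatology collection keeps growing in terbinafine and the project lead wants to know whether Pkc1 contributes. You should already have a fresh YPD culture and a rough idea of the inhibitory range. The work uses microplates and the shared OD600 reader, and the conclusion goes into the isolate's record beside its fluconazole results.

1. **Take staurosporine as the inhibitor for terbinafine.** This choice matters most. Cercosporamide's selectivity is tempting, but with this drug it can conceal a Pkc1 dependence that genetic methods reveal. Reportedly, it even allows hypersensitive mutants to withstand terbinafine. Never copy the inhibitor from the fluconazole record unchecked, since two ergosterol drugs can behave differently with the same compound.

2. **Establish the isolate's dose.** Test staurosporine by itself in doubling concentrations from about 5 to 1,000 ng/mL. Adopt the highest that permits roughly 90% growth, because a toxic dose would obscure sensitization.

3. **Prepare paired terbinafine series.** Only one receives inhibitor. Include concentrations that alone suppress growth by under 50%, which leaves room to see enhancement. Record OD600 after 48 hours at 30°C.

4. **Normalize within each series.** Subtract blanks and divide by that series' well without terbinafine, removing the inhibitor's own growth cost. Compare MIC80 values, the lowest concentrations achieving an 80% reduction.

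5. **Confirm activity before logging a negative.** The inhibitor should enhance micafungin. Passing rules out a dead stock but leaves compatibility with terbinafine untested.

6. **Check for protection.** At inhibitory terbinafine levels, heavier growth with inhibitor signals antagonism. Test a hypersensitive strain too, when available. If it is rescued, mark the negative as uninformative and change inhibitors. The warning in step 1 rests on little direct evidence and has no proven mechanism, so this is also how to verify it locally.

7. **Word the record cautiously.** Enter a lowered MIC80 as "supports Pkc1 involvement" until genetics confirms it, because staurosporine blocks numerous kinases. Keep negatives that pass the checks, as some are real. High levels of the efflux pump Cdr1 can sustain fluconazole resistance despite Pkc1 inhibition, but the equivalent for terbinafine remains uncertain.

8. **Revalidate after changing medium or species.** Neither the working dose nor compatibility can be assumed to carry over.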